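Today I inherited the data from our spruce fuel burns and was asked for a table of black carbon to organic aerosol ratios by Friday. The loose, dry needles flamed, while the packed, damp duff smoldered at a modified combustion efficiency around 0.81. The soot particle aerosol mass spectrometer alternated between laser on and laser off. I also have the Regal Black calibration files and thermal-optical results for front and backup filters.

My first instinct is to add every carbon cluster, but that could put the duff about ten times too high. Its smoke is mostly organic, and the laser probably chars some of it. Could I stop at C₅⁺? No, that ion is the worst offender. Subtracting laser-off spectra won't help either, since the extra carbon appears only with the laser on.

So I'll count just m/z 12, 24, 36 and 48, for needles and duff alike. Organics interfere at C₁⁺, so I'll set it from C₃⁺ using the Regal Black ratio. I must also redo the relative ionization efficiency for C₁⁺–C₄⁺. Black carbon is then their nitrate-equivalent sum divided by that efficiency and by collection efficiency. My denominator will be organic aerosol from the same laser-on minutes.

I'll still fit out to C₂₅⁺, splitting C₅⁺ from C₂H₄O₂⁺, to see whether the discarded share approaches 90% in the duff.

Charring is unproven and the cutoff is only lightly tested, so I'll check both sums' ratios against filter EC/(1.8 × OC), subtracting backup organic carbon first.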